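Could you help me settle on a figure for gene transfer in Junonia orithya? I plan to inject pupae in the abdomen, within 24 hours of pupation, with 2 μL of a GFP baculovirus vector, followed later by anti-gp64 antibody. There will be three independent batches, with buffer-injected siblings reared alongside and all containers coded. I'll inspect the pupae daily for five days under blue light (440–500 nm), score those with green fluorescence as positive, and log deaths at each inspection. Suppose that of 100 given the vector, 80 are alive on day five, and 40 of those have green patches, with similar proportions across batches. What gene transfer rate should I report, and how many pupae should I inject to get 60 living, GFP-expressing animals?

Pupal tissue can fluoresce by itself, but your buffer-injected siblings share the same cuticle, wound and lighting, and are scored blind. Autofluorescence would produce patches in them too, so the comparison you have planned already covers it. With those siblings negative, the 40 positives can be counted as expressing GFP.

Your yield must include deaths, so 60 living positives takes 60 ÷ 0.40 = 150 injections on average. That reaches the target only about half the time.

Report gene transfer as 50% of day-five survivors (40/80), alongside 80% survival and an overall yield of 40% of injected pupae. Inject 150 to expect 60, or roughly 175 to be reasonably sure.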